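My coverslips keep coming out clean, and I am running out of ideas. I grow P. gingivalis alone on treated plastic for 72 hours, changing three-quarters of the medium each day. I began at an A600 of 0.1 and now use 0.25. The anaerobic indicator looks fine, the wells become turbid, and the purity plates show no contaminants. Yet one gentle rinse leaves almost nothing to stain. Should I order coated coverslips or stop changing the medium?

Lower the inoculum first, keeping your plastic and feeding schedule. Turbidity with bare coverslips points to failed attachment, and both your densities are in the range where this organism may form biofilm poorly. Reseed at A600 0.01, which tolerates daily changes, by adding one part of your 0.25 suspension to 24 parts pre-reduced medium.

No failure threshold is established and the evidence is limited, so run 0.003, 0.03 and your current density alongside. Keep whichever retains the most crystal violet after rinsing, once a medium-only coverslip is subtracted.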